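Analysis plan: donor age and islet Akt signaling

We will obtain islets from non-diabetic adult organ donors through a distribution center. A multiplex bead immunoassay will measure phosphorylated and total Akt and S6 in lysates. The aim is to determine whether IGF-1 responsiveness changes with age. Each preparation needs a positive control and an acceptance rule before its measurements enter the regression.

Failure to respond to IGF-1 alone will not justify exclusion. Transported human islets often have chronic mTOR/S6K1 feedback on IRS proteins, which uncouples the receptor from Akt. A flat signal could therefore reflect handling, and be wrongly attributed to age or assay failure.

The positive control will be IGF-1 at 100 ng/mL together with MSDC-0160, which reduces mTOR activity, for 90 minutes at 37°C in serum-containing medium. Every donor will also contribute vehicle and single-agent samples, each containing 150 islets. A pilot of 10, 20 and 50 µM will identify the lowest concentration that clearly restores both Thr308 and Ser473.

For each donor and site, we will calculate:

Fold response = (phospho-Akt/total Akt in treated islets) ÷ (phospho-Akt/total Akt in vehicle).

Preparations unresponsive to ligand will pass if the combination exceeds vehicle and IGF-1 alone at both sites. If phospho-S6 (Ser235/236)/total S6 does not decline, we will reassess the dose. Ligand-only and combination responses will be regressed on age separately.

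Because support for this rescue is limited and inconsistent across laboratories, the pilot must verify it locally before we adopt this rule.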